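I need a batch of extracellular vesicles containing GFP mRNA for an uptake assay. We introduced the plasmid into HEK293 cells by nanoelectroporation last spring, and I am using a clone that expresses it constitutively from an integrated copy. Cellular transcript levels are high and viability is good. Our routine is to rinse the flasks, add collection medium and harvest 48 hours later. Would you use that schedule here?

Yes, use your 48-hour collection. Early harvesting matters when cells have just been nanoelectroporated with plasmid, because vesicle mRNA can then peak within about 8 hours and fall despite continued expression. Your cells were porated last spring and now transcribe an integrated gene, so that brief response is long over.

Rinse, add collection medium and check viability at harvest. Purify the small vesicles by size exclusion, count them and quantify GFP mRNA after DNase treatment. Report copies divided by particles, and keep cell density and collection time consistent between batches.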